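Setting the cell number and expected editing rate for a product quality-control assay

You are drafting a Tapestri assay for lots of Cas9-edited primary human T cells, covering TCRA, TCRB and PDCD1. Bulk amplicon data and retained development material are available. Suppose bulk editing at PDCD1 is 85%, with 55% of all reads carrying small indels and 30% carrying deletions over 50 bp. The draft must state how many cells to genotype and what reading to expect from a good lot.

Copying 85% into the draft could make a well-edited lot look deficient. At one PDCD1 target that yields many long deletions in primary human T cells, Tapestri reads as much as roughly 25 percentage points below bulk, with fewer deletions longer than about 40 bp. The disagreement alone does not show which assay is right.

Before fixing any numbers, test one retained pool in replicate with both assays. Plot indel lengths as fractions of all alleles and compare the plots target by target, because agreement at TCRA and TCRB cannot qualify PDCD1. A target is affected if its single-cell shortfall lies only among long deletions and exceeds the variation between replicates.

If the assay must count those deletions, a new amplicon design is worth trying, followed by the same comparison to check it. Genotyping more cells will not remove the gap.

While awaiting the pilot, use the 55% small-indel fraction as an uncalibrated figure for sizing only. Then write the measured single-cell rate into the sizing section for each affected target, and keep the bulk rate wherever the plots match.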